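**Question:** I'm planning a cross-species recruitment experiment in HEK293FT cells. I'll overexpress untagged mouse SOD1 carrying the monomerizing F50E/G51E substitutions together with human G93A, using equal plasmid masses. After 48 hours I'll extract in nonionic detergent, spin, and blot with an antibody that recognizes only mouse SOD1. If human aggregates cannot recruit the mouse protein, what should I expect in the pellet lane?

**Best answer:** Most people would first ask whether human protein could masquerade as mouse protein on the blot, which your species-specific antibody rules out.

The less obvious issue is that your negative result depends on an engineered protein staying soluble when nothing captures it. A subunit deprived of its normal neighbour may be less stable in a crowded cell, however well it folds in a tube. If it comes out of solution by itself, the assay reads positive whichever hypothesis is true.

Here that subunit is the mouse monomer, so expect a substantial pellet band even with no recruitment at all. You could easily conclude that aggregation crosses the species boundary when it doesn't.

Both mouse and human F50E/G51E, untagged and overexpressed alone in HEK293FT cells, are roughly as detergent-insoluble at 48 hours as the ALS mutant A4V. Losing the dimer probably contributes, but so might the substitutions themselves or the detergent. Switching to the human monomer therefore won't help, even though its fluorescent fusions look reassuringly soluble.

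Add wells expressing mouse monomer alone, with wild-type and A4V standards blotted using a suitable antibody. Keep expression level and extraction matched, and calculate pellet-to-supernatant ratios. Compare the monomer with and without G93A at both 24 and 48 hours, without subtracting the baseline as a fixed amount, since co-expression may change it. If you follow up by imaging, include the mouse fusion alone, because it forms inclusions of its own. Report a shifted ratio as an influence of G93A, and withhold any claim of recruitment until you have separate evidence of association.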